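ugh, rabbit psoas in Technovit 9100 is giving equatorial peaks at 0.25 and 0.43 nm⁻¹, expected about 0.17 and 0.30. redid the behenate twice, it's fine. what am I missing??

Most likely your lattice really has shrunk during embedding. In Technovit 9100, both muscle peaks can sit at roughly 1.4 times their native q, about where yours are. The ratio 0.43/0.25 is 1.72, essentially √3, so these are still the hexagonal 1,0 and 1,1 reflections. Your d10 is about 25 nm, against the expected 37 nm for hydrated muscle. These are the possible contributions, likeliest first:

1. Dehydration and embedding could account for all of it. The lattice is largely water, and ethanol, xylene and methacrylate polymerisation can all contract it. Fixing in 2 to 2.5% glutaraldehyde followed by about 0.2% tannic acid, with gradual dehydration, may help, but some shrinkage will remain.

2. The fibres may have been fixed stretched. In intact muscle, spacing falls roughly as the inverse square root of sarcomere length, so going from 2.3 to 3.0 µm costs about 12%. Measure the striations on a longitudinal section, and tie the next bundles at a length checked by laser diffraction.

3. Your reference may describe a different state. Psoas values often come from skinned, relaxed fibres, whose lattice is swollen, while rigor or partial drying before fixation tightens it. Compare like with like, and keep the bundles submerged.

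The quickest test is to measure any leftover wet, fixed tissue in the same setup. A first peak near 0.17 to 0.19 nm⁻¹ puts the blame on dehydration and resin, whereas one already well above that points to fixation or the starting state. For the next batch, follow one tied bundle through the fresh, fixed, ethanol and embedded stages, continuing even if the peaks vanish in ethanol. Photograph it each time, since a similar loss of width is a handy cross-check.

If you need muscle orientation or comparisons between identically processed samples, these blocks are still useful. Move your integration windows to the observed peaks and report the spacings as embedded values. For native spacings, use fresh or skinned fibres in buffer, because shrinkage varies too much for a single correction factor. You can leave the behenate alone.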